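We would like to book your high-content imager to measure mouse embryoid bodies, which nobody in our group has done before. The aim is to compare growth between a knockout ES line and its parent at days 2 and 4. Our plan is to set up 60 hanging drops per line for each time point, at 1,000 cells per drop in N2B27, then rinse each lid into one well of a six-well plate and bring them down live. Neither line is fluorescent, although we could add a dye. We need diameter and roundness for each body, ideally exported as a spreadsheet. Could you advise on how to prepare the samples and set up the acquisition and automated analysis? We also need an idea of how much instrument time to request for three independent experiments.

Brightfield should be enough, without dye. The main change I'd make is to seed 1,000 cells directly into each well of a 96-well ultra-low-attachment U-bottom plate. In N2B27, hanging drops tend to form several unequal aggregates, so diameter would reflect how the cells split up as well as growth. U-bottom wells gather them into one body that you can follow across both days.

1. Pilot both lines first, confirming one body per well at 48 hours. If you need drops, photograph ten intact ones per line to estimate counts and sizes, as 60 drops may yield well over 60 bodies.
2. Use 100 to 150 microlitres of medium, keeping volumes equal and both lines on each plate. Transfer any drops with wide-bore tips into separate flat-bottom low-attachment wells, since pooled bodies drift, touch and fuse. Remove bubbles and allow ten minutes for settling.
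3. Image at 4x, one field per U-bottom well or tiling whole flat wells, with about five planes 25 to 50 microns apart, ideally at 37°C with 5% CO2.
4. Segment the best-focus image by smoothing, thresholding and filling holes. Set the debris cutoff from the pilot so you keep small bodies, and check the overlays, using identical settings for both lines.
5. Export a CSV containing well, object count, area, equivalent diameter, circularity and aspect ratio. For drops, report counts per drop and the full size distribution. Compare lines using the three experiments as your replicates.

Each time point needs two plates, so request six one-hour sessions plus two hours for the pilot and analysis setup, about eight hours altogether. Tiling takes longer, so time it before booking. Bring a few spare bodies from both ages to the pilot so the settings cover your full size range.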